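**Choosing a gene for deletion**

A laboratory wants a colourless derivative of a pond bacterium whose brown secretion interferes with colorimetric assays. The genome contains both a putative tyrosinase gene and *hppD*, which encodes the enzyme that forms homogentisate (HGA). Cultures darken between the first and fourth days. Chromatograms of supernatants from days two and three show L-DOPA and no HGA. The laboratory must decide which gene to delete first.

The choice of gene depends on identifying the precursor, and these chromatograms were obtained too late to do that. HGA can peak as colour first appears and be nearly gone half a day later. Darkening continues, probably because its oxidation products are still polymerizing. L-DOPA can occur without any pigment, so choosing the tyrosinase on this evidence risks a mutant that is as brown as its parent.

Grow a fresh culture and sample at the first visible browning. Bracket that moment at intervals of 12 h or less, because the timing is known mainly from one *Aeromonas* strain. Remove the cells, add 100 µL of glacial acetic acid per mL of supernatant, centrifuge again and store at −20°C. Separate diluted, filtered samples on C18 with 90% 10 mM acetic acid and 10% methanol, monitoring HGA at 290 nm. Confirm the peak by spiking with standard.

If HGA appears around the onset, delete *hppD* first. The assignment is secure when deletion removes both HGA and colour and complementation restores both.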